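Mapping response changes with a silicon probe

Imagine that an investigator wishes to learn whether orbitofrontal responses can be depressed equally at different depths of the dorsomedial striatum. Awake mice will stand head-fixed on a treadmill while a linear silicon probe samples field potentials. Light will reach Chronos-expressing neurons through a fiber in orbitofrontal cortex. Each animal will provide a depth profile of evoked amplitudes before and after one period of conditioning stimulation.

The customary approach is to copy a slice protocol and assume that it works, which risks mapping a change that was never induced. In awake mice, orbitofrontal stimulation for 15 minutes at 5 Hz, or with 400 theta-burst pulses in 50 Hz bursts, leaves striatal field responses near control levels. Sustained 60 Hz depresses them strongly. Expect the same with a probe under head fixation, and confirm it as follows.

1. Apply 15 ms test pulses at 0.2 Hz, choosing a power between 8 and 30 mW that gives dependable responses.
2. Acquire 30 minutes of baseline.
3. Deliver two five-minute periods of 60 Hz light, 14 minutes apart. The second adds no further depression, but one alone is not established to last beyond 14 minutes.
4. Resume test pulses for 30 minutes.
5. Run time-matched control mice with test pulses alone.
6. Average channels within each animal, overall and by depth band. Compute confidence intervals across animals for the difference in change from controls.

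Why the slice patterns do so little is not understood. Wakefulness is no general barrier: with other opsins and terminal stimulation, related protocols alter other pathways in awake mice, and results also differ among laboratories. The advantage of 60 Hz may lie in its pattern or in its far greater number of pulses. Neither uncertainty alters the choice of protocol.

The origin of the depression is also unsettled, and this does affect interpretation. Weaker synapses, lower cortical excitability and reduced opsin responsiveness are all candidates, and the control comparison cannot distinguish them. Examine evoked cortical spiking before describing the map as synaptic.

If the overall interval is broad, add animals. If the groups clearly coincide, test whether responses can change, for example with cocaine (20 mg/kg, intraperitoneal) for enhancement, then adjust dose, pattern or site. If depression is clear and sustained, retain the protocol and compare depths.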